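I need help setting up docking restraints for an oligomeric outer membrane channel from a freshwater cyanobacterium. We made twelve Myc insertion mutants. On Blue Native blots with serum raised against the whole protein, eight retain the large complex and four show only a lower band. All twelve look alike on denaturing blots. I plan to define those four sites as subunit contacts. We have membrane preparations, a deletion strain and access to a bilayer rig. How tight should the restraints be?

Hold off on restraints until you know that those four mutants assemble poorly. A polyclonal serum can recognize a small form yet miss the large one, because insertion and subunit packing can both change which epitopes are available. Denaturing blots cannot reveal this, and false contacts would distort your whole model. Steps 2 and 4 matter most.

1. Establish outer membrane delivery by fractionation and protease accessibility, with a periplasmic protein as the protected integrity control. Compare detergent supernatant and pellet to confirm extraction.
2. Prepare two native blots from each extract. Develop one with serum and one with anti-Myc. Include untagged wild type, the deletion strain and a functional variant tagged at another site.
3. Run a dilution series of each antibody under native conditions, taking short and long exposures. You may need far more anti-Myc than usual.
4. Test activity even if both blots lack the complex, since the tag can also go unseen. Collect at least 100 bilayer insertion events per variant over three or more membranes, and look for the wild-type conductance class. Run deletion-strain material as a control for crude fractions. Conductance speaks to assembly only if it depends on oligomer size. Add uptake or complementation, ideally at native expression.
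5. If the results disagree, try a second SDS dimension before probing, or mass spectrometry of gel slices. These are reasonable but unvalidated checks here, so confirm that they find the wild-type complex.

A specific full-size band with either probe shows that some complex forms. Partial defects remain possible, and intensity will not reliably measure them. Retained function without the band suggests a masked, rare or detergent-sensitive complex, or an active smaller form. Neither outcome justifies a contact restraint.

Keep sites where both antibodies see only smaller forms and function changes to match. Even those deserve loose restraints, because an insertion can destabilize a complex from a distance. Dock with and without them.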